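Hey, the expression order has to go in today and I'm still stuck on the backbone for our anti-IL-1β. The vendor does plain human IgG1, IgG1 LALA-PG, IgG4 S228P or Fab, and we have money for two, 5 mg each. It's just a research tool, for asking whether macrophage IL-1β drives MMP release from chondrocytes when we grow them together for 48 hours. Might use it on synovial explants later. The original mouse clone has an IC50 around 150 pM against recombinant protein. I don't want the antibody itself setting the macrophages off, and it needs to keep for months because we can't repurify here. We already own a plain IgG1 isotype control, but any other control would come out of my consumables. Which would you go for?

I'd order the IgG1 LALA-PG as your main reagent and spend the second slot on an irrelevant antibody in the same backbone, if the vendor allows it. LALA-PG essentially eliminates Fc gamma receptor and C1q binding while keeping the stability and bivalency of an IgG1, so it suits both the coculture and explants. Your plain IgG1 isotype still binds macrophage Fc receptors, so it could shift the very baseline you're comparing against.

If both slots must be anti-IL-1β, make the Fab your second. It gives you confirmation with no Fc at all, although it may lose some potency. Then buy a small amount of LALA-PG isotype for the key experiments and use untreated wells for routine work. I'd skip plain IgG1 and IgG4 S228P, since S228P prevents arm exchange but leaves appreciable Fc receptor binding.

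On today's order, specify endotoxin below 0.1 EU/mg if available, and certainly below 1, with at least 95% monomer by SEC, supplied sterile and azide-free. Endotoxin and aggregates are the main remaining ways to set off your macrophages. Ask for 1 to 5 mg/mL in 50 to 100 µg aliquots, store them at minus 80°C, and keep a thawed one in the fridge for a couple of weeks at most.

When it arrives, check its IC50 beside the mouse clone, as reformatting usually preserves potency but doesn't guarantee it. Allow for a roughly tenfold higher IC50 in coculture. Cytokine released beside responding cells appears harder to neutralize than premixed protein, and LALA-PG can't compensate by anchoring to macrophage CD64, as plain IgG1 may. The shift is uncertain for IL-1β, so try 0.1, 1, 10 and 30 µg/mL, added as the cells go together and before any stimulus. Since 1 µg/mL (about 7 nM) might be only four times the coculture IC50, plan on 10 µg/mL. Your 5 mg will still go a long way. Start at 10 to 30 µg/mL for explants, where penetration is slower.

Include chondrocytes with recombinant IL-1β, with and without antibody, to confirm that the cells respond and the antibody works. If blockade in coculture is partial or absent, first check that more antibody doesn't improve it. Then adding IL-1Ra in a parallel well will show whether IL-1α might account for the rest.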